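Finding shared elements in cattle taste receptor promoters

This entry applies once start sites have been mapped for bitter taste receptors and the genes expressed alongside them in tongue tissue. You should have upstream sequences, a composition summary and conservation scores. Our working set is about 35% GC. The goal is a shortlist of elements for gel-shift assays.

At 35% GC, these promoters are unusually AT-rich for cattle, so a background matched to them can conceal genuine AT-rich sites.

1. Remove recent duplicates, which inflate counts. Examine 200 upstream bases before 500 to limit dilution.
2. Always search under both a local background (a few surrounding kilobases) and an all-promoter cattle background, because each can reveal motifs the other hides.
3. Pool both outputs with Weeder candidates and known matrices, then scan, so that no single search decides the shortlist.
4. Count matches in 10,000 dinucleotide-preserving shuffles to expose compositional artifacts. The fraction reaching the observed count is p.
5. Test k proximal against m adjacent upstream matches in equal windows (one-sided binomial, k + m trials, probability 0.5), since promoter elements often cluster.
6. Compare site conservation with other promoter bases (one-sided rank-sum), since function constrains change.
7. Correct for motif number and prefer candidates passing every test. Plot the remainder to catch narrow peaks.
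8. Confirm that any known elements reappear, because this procedure rests on one gene family.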